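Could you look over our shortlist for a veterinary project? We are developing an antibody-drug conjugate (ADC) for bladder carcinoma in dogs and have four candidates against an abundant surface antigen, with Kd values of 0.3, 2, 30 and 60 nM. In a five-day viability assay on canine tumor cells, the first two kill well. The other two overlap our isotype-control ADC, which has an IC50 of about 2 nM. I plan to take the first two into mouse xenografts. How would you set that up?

I would put the two weaker binders back on the list, because either could be your best drug. Target occupancy is roughly C/(C + Kd). At 2 nM, where nonspecific killing already takes half the cells, they occupy only about 6% and 3% of the antigen. Your assay cannot fairly judge them. In tumors, they may spread farther from vessels and be cleared more slowly than tight binders.

Advance every good-quality conjugate that internalizes and still binds cells specifically, titrating well above its Kd. Compare these with the isotype ADC in mice at equimolar doses and matched drug loading. Most importantly, lower the dose in roughly threefold steps until the candidates separate, and follow regrowth for six to seven weeks. A high dose can make them all look alike.

Stain tumors for the injected antibody at 24–72 hours, and measure blood levels for at least three weeks. Then choose on lasting low-dose control and tolerability. Evidence for a moderate-affinity advantage is narrow, so let this comparison settle it for your canine target.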